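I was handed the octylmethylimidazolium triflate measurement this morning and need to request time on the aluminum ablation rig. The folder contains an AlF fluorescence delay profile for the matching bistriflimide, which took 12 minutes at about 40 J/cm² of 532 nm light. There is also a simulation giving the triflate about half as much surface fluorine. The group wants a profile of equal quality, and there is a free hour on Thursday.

Half the signal would mean 24 to 48 minutes, which would fit. But that assumes an exposed CF₃ group yields AlF equally well in either anion, and with ablated aluminum it doesn't. I need triflate's measured response, which puts my starting ratio r at 0.07–0.10. Stronger coordination might trap the aluminum, though that remains a guess.

If signal shot noise dominates, I need 12/r minutes, or two to three hours. If background dominates, I need 12/r² minutes, or roughly 20 to 40 hours. I'll take an off-resonance trace to judge which applies.

Thursday therefore becomes a pilot, which I need anyway because that range comes from just one apparatus. I'll keep the fluence high, since triflate may be unquantifiable lower down. I'll switch back and forth with the bistriflimide without touching the laser, and integrate both profiles over the same delays, cutting off before AlF bounces back from the walls.

If the yield is even weaker than expected, I'll try an independent batch verified by proton and fluorine NMR. The full booking can wait for my own r.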